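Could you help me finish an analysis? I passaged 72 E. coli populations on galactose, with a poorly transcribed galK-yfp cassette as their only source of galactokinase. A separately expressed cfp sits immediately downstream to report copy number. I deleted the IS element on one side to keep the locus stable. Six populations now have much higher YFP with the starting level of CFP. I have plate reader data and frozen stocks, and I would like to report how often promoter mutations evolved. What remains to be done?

Count galK copies before calling those six promoter mutants. Your deletion removed the commonest route to duplication, but repeat-independent events can still outnumber useful substitutions. Since cfp contributes nothing to growth on galactose, a duplication that omits it is still selected, and it can then expand through its own homology.

1. Streak each population and pick a bright colony and an ancestral-looking one. Keep unselected growth short, because extra copies are readily lost.
2. Run qPCR for galK and a distant single-copy locus, with ancestral replicates to set the single-copy range. This is the deciding measurement. Subtract reference Ct from galK Ct, then subtract the ancestor's difference to get ΔΔCt. With efficiencies near 100%, copy number is 2^(−ΔΔCt).
3. Sequence the promoter in those same clones.
4. Measure YFP in nonselective medium, and divide its background-corrected fold increase by copy number. Extra copies with a ratio near one indicate amplification alone. A clearly larger ratio suggests a mutation as well.
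5. Confirm amplification boundaries by sequencing junctions, and promoter changes by rebuilding them in the ancestor. Keep single-copy clones with ancestral promoters unassigned while you search upstream and elsewhere.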